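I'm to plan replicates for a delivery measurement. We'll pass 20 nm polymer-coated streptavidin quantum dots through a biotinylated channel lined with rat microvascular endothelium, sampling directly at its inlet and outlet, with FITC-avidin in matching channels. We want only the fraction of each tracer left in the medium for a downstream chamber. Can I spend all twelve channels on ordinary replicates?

Adsorption to tubing won't distort the comparison, since we sample right at the ports.

I do have unlike tracers facing a living barrier, and they needn't cross it in the same place. These dots appear to go through cell bodies, so they can leave the lumen faster than a smaller protein does. That would mislead me if I predicted loss from size, or used it to judge the junctions. But I'm measuring what remains directly. A dot is equally missing from the outlet whether it went between cells, passed through one or stayed inside.

No channels are needed for assigning routes, then. I'll use three independent cultures, each with two channels per tracer, average the duplicates, and report outlet-to-inlet concentration ratios with their spread across cultures.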